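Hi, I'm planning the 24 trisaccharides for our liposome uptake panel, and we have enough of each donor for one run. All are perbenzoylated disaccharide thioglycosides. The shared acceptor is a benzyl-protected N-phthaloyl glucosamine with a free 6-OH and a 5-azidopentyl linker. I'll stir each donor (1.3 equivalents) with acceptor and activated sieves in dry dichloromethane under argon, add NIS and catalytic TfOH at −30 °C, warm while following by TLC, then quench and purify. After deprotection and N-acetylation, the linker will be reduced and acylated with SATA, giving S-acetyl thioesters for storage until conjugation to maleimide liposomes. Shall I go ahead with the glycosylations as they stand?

With one run per donor, the question is whether any donor is likely to be diverted from the intended product, or whether that product will be unusable later.

Perbenzoylated thioglycosides are disarmed, but NIS/TfOH routinely activates them, and warming under TLC control accommodates differences in reactivity. The 2-O-benzoate directs formation of the 1,2-trans linkage. It can also trap the acceptor as an orthoester, but benzoates are less troublesome than acetates, and orthoesters generally rearrange to the glycoside under acid on warming. Dry solvent and sieves limit hydrolysis, while 1.3 equivalents allows for some loss. The primary 6-OH is a good nucleophile, so competing donor decomposition should be modest.

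The acceptor offers little else to react with. Its anomeric position is an O-glycoside, so aglycone transfer of the kind seen with thioglycoside acceptors does not arise. Benzyl ethers, phthalimide and the alkyl azide all tolerate these conditions. The thioester, which would be vulnerable to later base treatment, is installed only after deprotection.

Further along, the benzoates and phthalimide must be removed and the glucosamine nitrogen acetylated. The azide survives those steps and keeps the linker nitrogen masked. It would not survive hydrogenolysis of the benzyl ethers, however. If all deprotection preceded N-acetylation, both amines would be exposed and acetylated, leaving nothing for SATA to react with. This is resolved by the order of steps and requires no different building block. The final S-acetyl group then prevents disulfide formation during storage, until the thiol is released for the maleimide.

Nothing here poses a substantial risk to the glycosylations, so they can go ahead as they stand. The one downstream precaution is to leave benzyl hydrogenolysis until after N-acetylation, when it can also serve as the linker reduction.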